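A system that recovers wipes out the signs of what happened to it. I've met this twice in today's reading.

When fish tanks receive low doses of antibiotics, the bacterial community in the water shifts. Soon after dosing ends it can look like that of control tanks again, probably because fresh water flushes the system. Someone sampling only then would see no clear disturbance.

When mice sicken days after a toxic dose, blood markers of heart injury can rise and fall while they still seem well, probably because the leak slows and the markers are quickly removed. A sample from the sick animal can be normal despite real damage. Both fields have to sample while the change is under way.

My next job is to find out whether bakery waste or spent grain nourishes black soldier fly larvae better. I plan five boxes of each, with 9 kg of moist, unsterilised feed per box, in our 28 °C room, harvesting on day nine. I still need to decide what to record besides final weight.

Recording everything at harvest would be convenient, but it would leave nine days in which conditions could part and rejoin. Substrate heat is my blood marker, since it can subside, and larval weight is my heart damage, since it may keep the consequences. If one feed overheated early, I could underrate its nutrients. If it merely warmed, I could overrate them. Neither paper tells me when to look, and feeds peak on different days, so one extra sample won't do.

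Boxes in the same room can be over 20 °C apart partway through and indistinguishable at the end. I'll therefore take each core temperature daily, starting at setup, and weigh a few larvae each time to see whether growth slows during or after heating. If the curves separate, I'll describe the result as feed plus self-generated conditions, since statistical adjustment can't reliably untangle them when only one diet runs hot.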